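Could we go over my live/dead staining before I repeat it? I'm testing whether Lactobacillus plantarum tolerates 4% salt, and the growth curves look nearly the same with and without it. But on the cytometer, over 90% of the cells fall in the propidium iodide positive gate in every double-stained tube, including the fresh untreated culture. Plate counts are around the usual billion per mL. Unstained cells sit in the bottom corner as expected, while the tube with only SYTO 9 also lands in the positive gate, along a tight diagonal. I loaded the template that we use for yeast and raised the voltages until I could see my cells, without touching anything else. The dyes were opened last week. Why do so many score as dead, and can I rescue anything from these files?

Your cells are almost certainly alive, and SYTO 9 is spilling into the PI detector. The SYTO 9 only tube shows this: it contains no PI, and a tight diagonal means one dye is being seen in two channels. The yeast template's compensation and gates no longer applied once you raised the voltages.

You can probably rescue the files, provided the signals aren't off scale and all tubes used the same voltages. Replace the inherited compensation using your unstained and SYTO 9 only tubes, adjusting until their red medians match, then redraw the gates. Without a killed control, treat the percentages as provisional.

For the repeat, kill some cells with 70% isopropanol for 30 minutes and wash them. Run unstained cells, SYTO 9 only cells, PI only killed cells and a double-stained 50:50 live/killed mix. Stain about a million cells per mL in saline for 15 minutes in the dark, starting near 5 µM SYTO 9 and 30 µM PI. Set voltages first, then compensate and leave them fixed.

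Gate on the mix, expecting dead cells to be dimmer in green because PI displaces SYTO 9. If you have a 561 nm laser, reading PI from it greatly reduces the spillover.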